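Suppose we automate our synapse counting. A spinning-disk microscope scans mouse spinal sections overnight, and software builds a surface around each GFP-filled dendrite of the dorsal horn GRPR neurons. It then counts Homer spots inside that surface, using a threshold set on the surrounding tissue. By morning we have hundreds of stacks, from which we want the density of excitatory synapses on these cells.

That density will be too low. Many synapses on GRPR neurons have barely detectable Homer, although Homer1 mRNA is normal and the neighbours that set your threshold stain well. Lowering the threshold admits noise without reliably recovering them. Change the label by co-injecting Cre-dependent PSD95-tagRFP and GFP viruses, then have the software count red puncta within dendrites expressing both. The tag may itself miss or alter synapses, so check that most spines contain it, that puncta face glutamatergic boutons, and that spine density matches fill-only controls.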